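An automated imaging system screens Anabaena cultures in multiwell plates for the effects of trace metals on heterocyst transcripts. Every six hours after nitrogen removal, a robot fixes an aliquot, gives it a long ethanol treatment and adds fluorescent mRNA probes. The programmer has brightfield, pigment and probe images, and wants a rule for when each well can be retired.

Background-corrected signal is roughly transcript abundance multiplied by probe access. Retiring a well at its first blank requires that neither factor recover. Access apparently can: heterocysts may go dark near 24 hours and label near 48, probably through envelope aging. Therefore, keep every well through at least 48 hours. Since brightness cannot establish youth, classify maturity from envelope thickness and pigment loss, then calculate labeled cells divided by total cells for each class and time. Evidence for this timing is limited, so map access under each condition with a ribosomal RNA probe.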